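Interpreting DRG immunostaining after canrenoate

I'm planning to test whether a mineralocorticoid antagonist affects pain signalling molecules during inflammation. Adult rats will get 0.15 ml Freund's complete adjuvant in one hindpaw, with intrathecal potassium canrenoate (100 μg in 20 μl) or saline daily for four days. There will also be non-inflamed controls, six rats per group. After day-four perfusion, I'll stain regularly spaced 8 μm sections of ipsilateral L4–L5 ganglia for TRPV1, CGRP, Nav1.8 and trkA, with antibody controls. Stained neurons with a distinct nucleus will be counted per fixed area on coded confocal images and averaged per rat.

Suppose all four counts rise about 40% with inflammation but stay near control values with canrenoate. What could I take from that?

Your counts depend on both the fraction of neurons stained and how many neurons fit in a field, so I would first consider cell loss or uneven sampling. To cancel a 40% rise, canrenoate would need to lower neuronal density by nearly 30%. That much death or swelling in four days is unlikely and should be conspicuous, while spaced sections and coded images make a sampling bias that large improbable. Counting all nucleated neurons in the same images would confirm this.

The potassium salt is another difference from saline, but each dose supplies only about 0.25 μmol, at roughly 13 mM before dilution in spinal fluid. That brief exposure is unlikely to suppress four markers for days.

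You could reasonably conclude that intrathecal canrenoate largely prevents the inflammation-associated increase in DRG neurons detectably immunoreactive for TRPV1, CGRP, Nav1.8 and trkA, provided the two inflamed groups differ on direct comparison. This most likely reflects fewer existing neurons crossing your staining threshold, and is consistent with mineralocorticoid receptors contributing to the upregulation. It does not establish that the drug acts directly on those neurons, or that the rats feel less pain.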